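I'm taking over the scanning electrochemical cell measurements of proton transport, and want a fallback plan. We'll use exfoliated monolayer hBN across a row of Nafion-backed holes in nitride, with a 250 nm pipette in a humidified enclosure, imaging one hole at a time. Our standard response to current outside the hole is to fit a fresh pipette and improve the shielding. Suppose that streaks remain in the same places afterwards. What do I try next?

A pattern that stays put would point to the sample, where one permeable film covers both blocked ground and open ports. Films seldom lie perfectly flat, and a raised strip can act as a covered passage to a port. The blocking layer needn't be broken for current to appear above it.

My streaks could thus be hBN wrinkles delivering protons to the Nafion, probably through water held beneath them. If I read them as cracks, I'd scrap a sound device and lose a real observation. Even a streak that misses the imaged hole might lead to the next one in the row.

Wrinkles joined to holes can give true transport current on supported crystal. That rests on few observations, so I'll need to establish the connection on this sample. Before rebuilding anything, I'll take atomic force height and adhesion maps with the Nafion in place, including the holes on either side. I'll look for ridges a few nanometres tall and lay the streaks over them, expecting the meniscus to broaden each one. Streaks that track a ridge to a hole I'll keep as probable channel transport, outside the blank. For those with no such link, I'll start looking for damage.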